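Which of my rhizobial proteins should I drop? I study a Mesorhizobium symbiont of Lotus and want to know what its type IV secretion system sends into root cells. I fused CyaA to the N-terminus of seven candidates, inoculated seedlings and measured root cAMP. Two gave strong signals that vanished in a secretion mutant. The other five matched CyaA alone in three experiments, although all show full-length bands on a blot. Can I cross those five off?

**Best answer:** Keep all five, mark them inconclusive, and rebuild them with CyaA at the C-terminus. Type IV signals are usually C-terminal, yet some substrates travel efficiently only with the reporter on that end. Your present fusions might hide a signal or interfere with folding or chaperone binding. A blot cannot exclude those faults, and each replicate repeats them.

Use the same promoter and backbone, remove the candidate's stop codon, and put one after CyaA. Confirm expression, then inoculate with wild type and the secretion mutant. Set background with uninoculated roots and CyaA alone, and use one of your two hits as the positive control. Those hits need no second construct.

Score each orientation by itself, without averaging. Either one supports delivery if cAMP is reproducibly above background and clearly falls in the mutant. Don't skip candidates that resemble a hit, since proteins sharing a domain can prefer opposite ends. If both fusions are expressed and negative while controls work, report "translocation not detected" with the orientations and sampling times.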